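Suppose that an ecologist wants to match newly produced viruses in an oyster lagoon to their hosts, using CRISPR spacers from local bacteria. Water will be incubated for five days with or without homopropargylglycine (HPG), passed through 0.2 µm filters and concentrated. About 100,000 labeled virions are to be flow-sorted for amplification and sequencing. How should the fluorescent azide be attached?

Contamination by labeled bacteria is the usual first concern, but the filtration removes nearly all of them.

More consequential is that selection rests on light from single objects at the edge of detectability. The smaller the object, the fewer labels it can hold, and the more easily an unfinished reaction or a little stray fluorescence erases its difference from a blank.

Here the objects are virions and the blank is the no-HPG sample. With the half-hour click customary for cells, the gate may capture only the brightest particles. Hosts of the dimmer viruses would then appear to have escaped infection.

The working default is a six-hour, oxygen-free click with very dilute dye. It can brighten virions and reduce background, and their DNA remains usable for sequencing. Oxygen exclusion keeps the copper catalytic and should limit DNA damage, while dilution probably reduces nonspecific binding. Six hours is not a proven optimum.

Wash the concentrates three times with 0.02 µm-filtered PBS on 100 kDa filters, and bubble all buffers and reagents with argon. Add fresh cocktail to give 250 µL containing 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM AF647-picolyl-azide. Close the tubes with minimal headspace and leave them for six hours in darkness at room temperature. Wash again, counterstain with SYBR Gold, hold at 4 °C and sort within 12 hours, gating against the identically treated control.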